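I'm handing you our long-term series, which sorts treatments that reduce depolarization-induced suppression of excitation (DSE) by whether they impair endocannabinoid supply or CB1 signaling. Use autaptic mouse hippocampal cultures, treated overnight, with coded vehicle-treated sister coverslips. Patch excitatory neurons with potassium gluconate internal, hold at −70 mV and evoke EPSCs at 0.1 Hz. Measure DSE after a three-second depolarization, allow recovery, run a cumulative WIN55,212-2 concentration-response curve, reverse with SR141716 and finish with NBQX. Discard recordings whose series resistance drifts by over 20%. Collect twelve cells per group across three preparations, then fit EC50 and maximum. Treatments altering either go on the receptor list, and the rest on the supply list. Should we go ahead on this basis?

The sorting depends on WIN55,212-2 being a faithful substitute for the transmitter that produces DSE, which in these cultures is 2-AG. Most of the recording details look sound. Sister coverslips control for culture variation, the series resistance limit guards against false inhibition, SR141716 separates CB1 effects from rundown, and NBQX confirms the identity of the current. WIN washes out poorly, but you measure DSE first and apply it cumulatively, so that matters little.

Receptor reserve could hide a partial loss of CB1 if you measured only a saturating response. Fitting EC50 as well as the maximum largely answers that, because lost reserve should shift the curve to the right.

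The harder problem is that WIN and 2-AG are chemically unrelated and engage CB1 differently. A treatment that acts allosterically, changes a receptor-associated protein or alters coupling could weaken the response to 2-AG while leaving the WIN curve nearly intact, though labs have reported conflicting results on this. Your rule would then put a receptor defect on the supply list, although nothing in the protocol measures supply. More cells would not correct this, and the error would accumulate unnoticed over a long series.

Applied 2-AG tests the relevant agonist while bypassing its synthesis and release. It is still subject to hydrolysis, so a weaker response with a normal WIN curve could reflect either faster breakdown or an agonist-specific signaling defect. Even so, it would stop those treatments from being mistaken for failures of production.

I would go ahead with one change: require a 2-AG concentration-response curve, run after DSE recovery and washed out before WIN, before assigning any treatment to the supply list. Reduced DSE with both curves preserved probably indicates impaired supply, reduced WIN sensitivity points to CB1 signaling, and loss of 2-AG sensitivity alone should remain unassigned. I am confident that the gap is real, though unsure how many treatments it affects.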